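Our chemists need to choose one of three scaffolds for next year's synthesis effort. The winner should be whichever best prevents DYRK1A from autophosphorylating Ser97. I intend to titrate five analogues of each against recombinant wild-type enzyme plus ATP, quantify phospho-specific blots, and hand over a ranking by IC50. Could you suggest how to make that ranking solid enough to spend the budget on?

Ser97 is phosphorylated while DYRK1A folds, and purified wild type gains essentially no more with ATP, even if grown cold or dephosphorylated. Your ranking would therefore reflect blot noise.

Titrate against the Y319E mutant instead, expressed in E. coli at 6 °C for 24 hours. It starts low in p-Ser97 and gains it with ATP. Add compounds before ATP, and fit IC50s to (compound − no ATP)/(vehicle − no ATP). Those values are provisional, so commit the budget only after the leading scaffold also inhibits wild type when added before induction in cells.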